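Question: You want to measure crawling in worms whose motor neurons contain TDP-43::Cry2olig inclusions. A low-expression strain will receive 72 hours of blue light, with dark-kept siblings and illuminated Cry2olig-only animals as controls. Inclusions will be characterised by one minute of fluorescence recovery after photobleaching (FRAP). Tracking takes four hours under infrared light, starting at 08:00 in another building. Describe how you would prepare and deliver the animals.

Model answer: The obvious concern is that blue light itself impairs crawling, but the illuminated Cry2olig-only group already controls for that.

Less obviously, the only evidence of stability is an observation far shorter than the possible wait before testing. Over a short interval, something that changes slowly is indistinguishable from something that cannot change. Some cancer lines, for example, seem unaffected by an inhibitor of the enzyme MTAP after six days, but prove highly sensitive after twelve.

Here FRAP detects rapid exchange, whereas an inclusion with a six-hour half-life loses only about 0.2% of its material per minute. Anyone who took a flat trace to mean permanence might deliver the worms the previous evening. Normal crawling could then wrongly exonerate inclusions, while poor crawling could reflect earlier injury.

These inclusions can lack FRAP recovery six hours after lights-off and still dissolve at roughly twelve, with fluorescence eventually mainly nuclear. Because laboratories obtain mixed results, I would first measure this strain's inclusion lifetime, imaging separate cohorts at 0, 1, 6, 12, 16 and 24 hours against unilluminated animals. Tracking must fit within the period before counts fall. Provisionally, I would end illumination at 07:30, carry the plates over, finish by noon, and image siblings during tracking.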